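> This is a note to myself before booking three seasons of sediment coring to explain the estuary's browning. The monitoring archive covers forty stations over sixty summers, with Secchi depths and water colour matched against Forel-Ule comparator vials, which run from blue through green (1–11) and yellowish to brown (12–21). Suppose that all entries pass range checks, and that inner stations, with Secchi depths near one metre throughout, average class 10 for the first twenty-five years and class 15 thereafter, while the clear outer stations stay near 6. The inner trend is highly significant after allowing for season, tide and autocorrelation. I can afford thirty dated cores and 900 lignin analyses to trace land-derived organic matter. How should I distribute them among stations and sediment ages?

Before placing cores, I should work out how a patch of water became a 10 or a 15 in this archive. Someone lowered a disc, chose the nearest vial in the available set, and wrote down its number. Season and tide are already allowed for, and random disagreement between observers would hardly produce a lasting five-class shift.

Yet the inner Secchi depth stayed near one metre. Enough extra dissolved organic matter to turn green water brown should usually reduce visibility. Mineral particles could dominate the Secchi reading and hide that effect, so browning remains possible, but transparency gives it no support.

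Could the comparator have changed? The steady outer stations argue against general fading, but they only test vials near 6. I know that the scale has two historical parts, Forel's eleven blue-to-green colours and Ule's extension into brown. If the early crews carried only the first part, water that was really 15 would have been entered as 10 or 11. Once the full set arrived, the same water would become 15. Outer stations would stay at 6, Secchi depths would hold, every entry would pass its range check, and the trend would be highly significant.

That accounts for the whole pattern, including an early mean just under the join. I cannot tell from averages which kit was used, but I think a ceiling is more likely than real browning of this size. Cores would not settle it, since buried lignin reflects particle delivery and preservation and is only an indirect guide to water colour.

The individual readings should be much more decisive. A true mean of 10 in a variable estuary ought to include some 12s and 13s over twenty-five summers. A truncated scale would give a pile at 11, nothing above it, and then an abrupt arrival of higher classes.

So I will allocate no cores yet. I will plot the raw inner-station classes by year and match the first values above 11 to the equipment records. Coring goes ahead only if browning survives among readings made with the full scale.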